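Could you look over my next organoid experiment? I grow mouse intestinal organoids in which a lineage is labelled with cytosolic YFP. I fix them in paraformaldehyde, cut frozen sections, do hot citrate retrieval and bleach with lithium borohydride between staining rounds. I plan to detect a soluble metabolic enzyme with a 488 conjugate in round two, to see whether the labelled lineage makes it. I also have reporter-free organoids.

What catches my eye is a soluble target sharing a channel with cytosolic YFP. Both would fill the same cells evenly, and YFP can come through heat and borohydride even where GFP is lost. You could get a convincing positive with no enzyme present.

I would proceed this way.

1. Take unstained YFP and reporter-free sections through a mock run, imaging before and afterwards at your planned settings. My concern comes from fish retina, and reports elsewhere conflict, so your organoids must settle it.
2. Order the conjugate in far-red. Keep green for lineage identification in every round, releasing it only if the mock run leaves both samples at the same background.
3. Move the enzyme to round one if it is faint. If it stays in round two, confirm that far-red is empty beforehand.
4. Include YFP sections without the enzyme antibody.

Conclude that the lineage makes the enzyme only when your validated antibody gives far-red signal in those cells and that control stays dark.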